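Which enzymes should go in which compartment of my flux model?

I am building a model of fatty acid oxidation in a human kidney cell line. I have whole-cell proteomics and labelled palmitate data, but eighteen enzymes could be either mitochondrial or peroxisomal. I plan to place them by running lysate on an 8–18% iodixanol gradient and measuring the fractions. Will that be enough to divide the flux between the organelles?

Best answer: Organelles that band at similar densities can still pellet at very different rates, because sedimentation scales as diameter² × (particle density − medium density). Your gradient may leave these two close together, and every misplaced enzyme would put a reaction in the wrong compartment.

I would pilot differential centrifugation, which can resolve this pair better, probably because mitochondria tend to be larger. Lyse gently in isotonic, detergent-free sucrose and clear at 200 × g. Collect nine pellets at increasing force up to about 120,000 × g, plus the supernatant. Quantify each replicate in one isobaric multiplex and scale each profile to sum to one. Mixed pellets are fine if the marker distributions differ reproducibly.

Before fixing reactions in the model, inspect the likely weak pairs: peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Leave ambiguous enzymes unconstrained.

Evidence for this advantage is limited to one human line, and laboratories get mixed results with iodixanol. With mouse liver, pelleting followed by a denser gradient works well, with peroxisomes banding denser. Blot your own fractions for both organelles first.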